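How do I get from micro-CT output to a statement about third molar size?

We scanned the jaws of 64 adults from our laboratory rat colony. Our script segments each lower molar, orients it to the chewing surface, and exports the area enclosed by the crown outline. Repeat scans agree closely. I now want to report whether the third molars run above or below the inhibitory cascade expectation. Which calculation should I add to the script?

A crown's area depends on both its length and its width, and those dimensions can follow different trends from the first molar to the third. A tooth can therefore be below expectation by area and above it by length, or vice versa, however precise the scanner is. Neither measure has proved superior. Whether outline areas remove the disagreement is untested, so check it in your scans.

Have the script also export maximum mesiodistal length and buccolingual width, and calculate their product alongside your outline area. Using the same rats throughout, evaluate D = (M3 − 2M2 + M1)/M1 per animal for length and for each area estimate. Resample rats to obtain 95% intervals for the means, reading positive values as above expectation.

Publish a direction for length and a direction for area. If the intervals all sit on one side of zero, a single summary is justified. If not, keep the measure attached to every claim, and plot the width ratios to look for shape differences before attributing anything to altered inhibition.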